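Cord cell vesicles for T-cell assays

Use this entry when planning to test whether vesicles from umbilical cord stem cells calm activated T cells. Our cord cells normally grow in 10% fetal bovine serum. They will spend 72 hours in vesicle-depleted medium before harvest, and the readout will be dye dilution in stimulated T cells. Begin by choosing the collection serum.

1. Avoid 100 kDa ultrafiltration, which removes most serum protein. Even at 10%, cord cells grow more slowly and are less immunomodulatory. Lost growth factors might account for the slowing, as might lost attachment proteins.

2. Mix 20 mL of serum with 5 mL of 50% w/v polyethylene glycol (PEG) 6000. Leave overnight at 4°C, spin at 1,500 × g for 30 minutes and sterile-filter the supernatant. This clears particles comparably and spares much more protein.

3. Start at 5%, equivalent to 4% original serum. That supports adipose cells, but needs testing on cord cells, as does any higher concentration.

4. For each lot, count cells at 72 hours in untreated, current and PEG-treated serum, allowing for dilution. Viability and markers can stay normal when growth slows.

5. Count particles in conditioned and cell-free media to establish background.

6. Give activated T cells PEG alone, in case carryover mimics suppression.

7. Collect in PEG-treated serum if growth holds and that control is inactive. Otherwise, use serum diluted to 25% and ultracentrifuged at 120,000 × g for 18 hours.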